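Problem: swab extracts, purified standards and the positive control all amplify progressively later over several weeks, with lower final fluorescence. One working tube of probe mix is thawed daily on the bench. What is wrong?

Most likely the probe mix is degrading from repeated thawing and light exposure. Purified standards drifting too rules out the swabs as the cause, and lower final fluorescence fits a fading probe.

Run the same standard with old and fresh probe mix on one plate:

- If fresh mix restores the signal, discard the old tube. Freeze single-use aliquots at -20 °C in the dark, and thaw them covered.
- If both are poor, try new master mix, then newly ordered probe and primers, as the stocks may have aged too.
- If new reagents don't help, run the plate on another instrument, since a dimming lamp or dirty optics can look similar.

Retest recent negatives and weak positives once it's fixed, because low-level samples may have been missed.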